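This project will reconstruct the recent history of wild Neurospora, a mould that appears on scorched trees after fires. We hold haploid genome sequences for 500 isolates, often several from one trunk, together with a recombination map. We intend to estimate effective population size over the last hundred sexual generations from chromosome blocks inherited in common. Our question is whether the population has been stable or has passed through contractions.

We will treat any IBDNe dip near generation 20 as provisional. Isolates from one trunk may be siblings, and blocks whose common ancestor lived less than 1.5 generations ago can contribute to such a dip even when detected perfectly.

**Calling.** We will use hmmIBD with a 2 cM minimum. We will not adopt 4 cM to smooth the curve, because siblings' long blocks would remain while older estimates became less certain or too low. Any replacement caller will have its marker-density thresholds grid-searched in simulations for low, balanced false positive and false negative rates.

**Benchmarking.** We will simulate smooth histories matching our sample size, recombination rate and marker density, retaining the genealogies. We will flag true blocks younger than 1.5 generations and called blocks overlapping them within the same pair. Each replicate will receive four fits, using true and called blocks with and without the flagged ones. This separates kinship from detection error. We expect removal to reduce a kinship dip greatly, though perhaps incompletely.

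**Field analysis.** Because real blocks cannot be dated directly, we will score each pair as total shared cM divided by total map cM. After removing clones, we will drop isolates until no pair exceeds 0.5, then 0.35, then 0.25 and finally 0.2, refitting each time. These thresholds cover typical sibling sharing. Such pruning is unvalidated and can exaggerate recent size, so we will calibrate it against the known simulated histories.

**Limits.** Support comes from limited simulations that omit genotyping error and explicit life-cycle inbreeding, and other laboratories' findings are mixed. The analyst must therefore confirm from the benchmark that the effect holds for Neurospora. No general correction factor is available.

**Reporting.** We will present every curve and emphasise the overall trend. A dip will be labelled a possible artifact of close relatives. Even if it persists, we will date no contraction and claim no recovery without independent support.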